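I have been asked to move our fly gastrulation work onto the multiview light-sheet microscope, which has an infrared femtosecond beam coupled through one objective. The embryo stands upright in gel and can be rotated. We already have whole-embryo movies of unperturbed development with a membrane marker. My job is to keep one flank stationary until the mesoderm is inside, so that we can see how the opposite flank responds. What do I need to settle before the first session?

Depth comes first. I can pin the flank to the vitelline membrane with a row of laser exposures, but I must focus exactly where epithelium and membrane meet. If I aim just 2–5 μm into the cells, they will resist at first, then detach and move more normally. I will therefore find the interface again after every rotation and follow its curve along the row. Power needs recalibrating on these optics. Since both placements look alike early on, I will track the treated cells through the whole invagination in every embryo.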